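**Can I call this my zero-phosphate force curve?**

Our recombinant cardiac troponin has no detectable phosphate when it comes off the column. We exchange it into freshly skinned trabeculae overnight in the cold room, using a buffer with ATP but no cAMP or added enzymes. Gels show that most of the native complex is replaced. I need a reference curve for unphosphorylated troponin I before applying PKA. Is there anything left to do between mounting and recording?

**Best answer**

Yes, dephosphorylate the mounted muscle. Troponin I can emerge from that soak averaging nearly one phosphate per molecule, enough to blunt your PKA response. The likely, though unproven, cause is retained kinases acting on the new protein, even when cold and without added cAMP.

Wash out ATP, then apply 3,000 units/mL lambda phosphatase for one hour at room temperature in EGTA-free rigor buffer with 1 mM MnCl₂. Give three ten-minute washes in relaxing solution and record immediately. Treating before exchange would let phosphate return overnight. Confirm removal on a Phos-tag blot.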